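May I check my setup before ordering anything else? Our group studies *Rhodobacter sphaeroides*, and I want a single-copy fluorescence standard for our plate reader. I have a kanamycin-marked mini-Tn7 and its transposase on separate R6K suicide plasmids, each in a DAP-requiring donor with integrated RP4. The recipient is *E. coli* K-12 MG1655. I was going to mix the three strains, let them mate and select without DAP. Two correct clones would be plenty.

Go ahead with your three-strain mating using the materials you have. Recovery becomes a concern in Alphaproteobacteria such as wild-type *Rhodobacter*, where this design can give no integrants. There, you would add a conjugal helper and consider establishing tnsABCD in the recipient first. Your recipient is *E. coli* K-12, which readily accepts RP4-mediated transfer and supports efficient Tn7 insertion, so obtaining two clones should be routine.

Grow the donors with DAP and their antibiotics, and grow MG1655 in plain LB. Wash all three cultures, mix similar amounts and spot the pelleted cells on LB agar with DAP. After about four hours at 30°C, resuspend the spot and spread dilutions on kanamycin plates without DAP. The donors cannot grow there, and MG1655 lacks the pir gene needed to maintain either plasmid. Plate each parent separately as a control.

Restreak a few colonies, test the junction downstream of glmS by PCR and check that the vector backbone markers are absent. Measure fluorescence against untagged MG1655, then freeze two confirmed clones.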